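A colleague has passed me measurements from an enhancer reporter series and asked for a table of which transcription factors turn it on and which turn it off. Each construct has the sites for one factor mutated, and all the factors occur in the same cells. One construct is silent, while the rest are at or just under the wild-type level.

The customary reading calls a factor an activator whenever losing its sites lowers expression, but losing protection from a repressor does that too. The repressor could be hiding among my nearly normal constructs, where it is still blocked. I'll combine the silencing mutation with each mild one, starting with factors known to repress elsewhere, and measure doubles, singles and wild type together against one reference. Restored expression would mean the essential sites restrain repression through the other sites. Continued silence would leave activation plausible but unproven. Meanwhile, my table will say "unresolved."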